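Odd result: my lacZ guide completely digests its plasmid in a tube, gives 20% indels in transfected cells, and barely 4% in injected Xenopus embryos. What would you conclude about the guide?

The guide works, and the likeliest limit is delivery in the embryo. Complete digestion only shows that it can cut with excess enzyme, but 20% in cells is respectable.

If you injected Cas9 mRNA, switch to preassembled protein and guide, because translation is slow relative to early cleavage. Try about 1 ng Cas9 with 300 to 500 pg sgRNA at the one-cell stage. If lacZ is on a coinjected plasmid, reduce it to 10 to 25 pg, since uncut copies dilute the signal and cut copies can be lost. In zebrafish, cytoplasmic plasmid seems to escape editing. That may not hold in Xenopus, but you can check by comparing isolated nuclei with whole lysate.

Run a validated tyrosinase guide alongside. Poor pigment loss points to Cas9 or injection, while strong loss points to your guide prep or target. Confirm by amplicon sequencing, as 4% is near the floor for T7E1 and Sanger, before trying another guide.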